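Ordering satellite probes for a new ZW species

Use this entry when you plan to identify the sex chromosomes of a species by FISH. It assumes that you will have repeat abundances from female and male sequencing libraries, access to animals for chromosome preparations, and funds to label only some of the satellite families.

1. Pick the top female/male ratio plus two or three abundant families near 1, considering the commonest. Ratios ignore position and count autosomal copies, so they can miss good probes or favor autosomal variants, though examples are few and mainly from one frog.
2. Map several animals per sex, including those sequenced, to expose autosomal polymorphisms.
3. Try abundant biased families before rare ones. Retain rare families with ratios of at least 2 or no male reads, which give W-exclusive probes in one fish.
4. Adopt probes whose position or strength consistently separates Z from W.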